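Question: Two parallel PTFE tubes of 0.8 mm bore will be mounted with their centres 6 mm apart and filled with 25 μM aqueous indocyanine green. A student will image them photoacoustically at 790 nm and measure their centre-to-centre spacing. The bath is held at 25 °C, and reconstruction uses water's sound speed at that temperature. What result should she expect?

Model answer: A wrong sound speed would distort the image, but here it is matched to a controlled bath.

Less obviously, a dilute solute is enclosed by a large surface, where it may accumulate and change its properties. This dye does adsorb to PTFE, and probably aggregates, producing rings and a spectrum about 20 nm redder than in a cuvette. Anyone wanting its spectrum would need to inspect the cross-sections against sulfate standards.

This student wants only a spacing. A ring has the same centre as the disc it replaces, and the shifted dye still absorbs strongly at 790 nm. She should expect two possibly hollow circles, locate their centres as usual, and find them 6 mm apart.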